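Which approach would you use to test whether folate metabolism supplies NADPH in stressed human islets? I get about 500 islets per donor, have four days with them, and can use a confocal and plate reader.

I'd image recovery from a diamide pulse with an NADPH sensor, inhibiting folate metabolism only after the stress has developed. This uses few islets and gives them little time to compensate. Methotrexate given throughout can also hide the effect, possibly by inhibiting NAD kinase so the NADP+ pool never expands.

1. On day one, gently disperse about 300 islets onto coated glass in 18 to 24 small wells and transduce with adenoviral iNap or Apollo-NADP+. The latter needs polarisation optics. An insulin promoter restricts the signal to beta cells.
2. On day three, start 24 hours of stress in half the wells. Confirm the timing for your stressor with the first donor.
3. On day four, add vehicle, methotrexate (about 10 µM) or the SHMT inhibitor SHIN1 (about 10 µM) for the last hour, and keep them present during imaging. Include G6PDi-1 as a comparator.
4. Record a baseline, five minutes of diamide and 20 minutes of washout at fixed glucose. Titrate diamide beforehand on a cell line, starting near 100 µM. With iNap, check pH using iNapc.
5. Compare recovery rates and plateaus separately across four to six donors, treating each donor as one replicate. With Apollo-NADP+, folate inhibition may lower only the plateau, so don't force fits back to baseline. A larger effect of both folate inhibitors after stress supports increased dependence.

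Use the remaining islets for luminescent NADP+/NADPH measurements, with about ten size-matched islets per sample. This is also your fallback if transduction is poor. Showing directly that folate supplies the NADPH would need deuterated serine tracing with a collaborator.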